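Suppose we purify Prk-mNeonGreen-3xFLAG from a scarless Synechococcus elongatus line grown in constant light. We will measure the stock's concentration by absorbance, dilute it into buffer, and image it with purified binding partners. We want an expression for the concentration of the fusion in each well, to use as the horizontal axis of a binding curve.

Start with where a count comes from. A tagged cell holds T = rW copies, where W is the wild-type number and r is the fraction remaining after tagging. For this fusion under these conditions, r is about one half, so inferring wild-type abundance requires W = T/r, or roughly 2T.

Here, however, the stock concentration C is measured after purification. A volume v delivers Cv moles, giving Cv/V in a final volume V. The factor r never enters, because cellular abundance affects only the yield. Plot Cv/V without adjustment.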